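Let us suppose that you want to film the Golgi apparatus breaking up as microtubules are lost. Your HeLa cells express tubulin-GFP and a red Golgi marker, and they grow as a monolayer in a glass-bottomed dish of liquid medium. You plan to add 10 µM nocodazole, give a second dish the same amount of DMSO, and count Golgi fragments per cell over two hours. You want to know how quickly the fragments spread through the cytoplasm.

Some of you will remember that an everyday nocodazole dose can leave microtubules standing. That happens in the fungus *Podospora anserina* on inverted agar blocks, where bundles hold out at 175 µM and nearly all go at 350 µM. Those figures come from inspecting pictures without counting anything, and laboratories disagree, so with that preparation you would check a range of doses against a tubulin reporter yourself.

Now look at what is in our dish. These are HeLa cells, in a single layer, bathed directly in the drug. In such cultures 10 µM nocodazole is a well-established treatment that removes most microtubules and scatters the Golgi within the time you have allowed. A dose used for fungal hyphae under agar has no bearing on them. Going up to hundreds of micromolar would add solvent and risk unrelated effects for no good reason.

You will see the network disappear in the green channel as you film, which is the normal confirmation. So use 10 µM, keep your DMSO dish, and count the fragments as planned.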